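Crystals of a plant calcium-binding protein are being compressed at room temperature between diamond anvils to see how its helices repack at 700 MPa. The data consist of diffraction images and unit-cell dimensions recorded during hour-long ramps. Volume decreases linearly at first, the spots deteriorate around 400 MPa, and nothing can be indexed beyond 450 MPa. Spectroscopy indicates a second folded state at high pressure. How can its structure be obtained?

Most people would first compress to 700 MPa and let the crystal equilibrate there. To see why that can fail, consider where the spots come from.

Bragg intensity depends on the squared magnitude of the structure factor averaged over unit cells. If a fraction x of cells switches randomly from state A to state B, then I ∝ |(1 − x)F_A + xF_B|². Differences between cells feed diffuse scattering, and mismatched contacts can destroy long-range order. Waiting afterward need not repair that damage.

The molecules therefore need to switch cooperatively. If such reorganization is slow, it makes sense to allow time under pressure while the lattice is still intact, well below the transition. That suggests the following procedure.

1. Stabilize the crystals in the pressure medium, and collect an ambient reference in it, since the medium can itself alter loops.
2. Locate the failure pressure with an expendable crystal, because packing shifts the equilibria seen in solution. Here it is 450 MPa.
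3. Bring a fresh crystal to roughly two-thirds of that, 300 MPa, staying within the linear part of the volume curve.
4. Leave it overnight, for 12–16 hours, even if its diffraction weakens. This is the essential step.
5. Read the pressure again, then raise it to 700 MPa. Increments of 50 MPa every 5–10 minutes are plausible but untested.
6. Collect when pressure and cell dimensions stop drifting. If the spots vanish, start a new crystal with a longer hold or another holding pressure.
7. Plot volume against pressure and look for a break, which may even be an expansion.

The mechanism is only a proposal, and experience covers one protein in one crystal form. The best holding pressure and shortest wait are unknown, as is whether a very slow ramp could substitute. Do not expect to rescue an unfolded protein or a conformer incompatible with the packing.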